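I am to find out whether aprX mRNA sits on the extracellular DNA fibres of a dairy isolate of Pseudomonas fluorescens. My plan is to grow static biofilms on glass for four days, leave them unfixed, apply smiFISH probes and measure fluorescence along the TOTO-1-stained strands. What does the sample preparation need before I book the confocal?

Intact DNA limits probe binding on the fibres of mature, unfixed static Pseudomonas aeruginosa PAO1 biofilms. There, lasB probes show nothing on untreated fibres but label them after partial DNase I digestion, with intensity rising up to about fivefold. So a blank from my original plan would be weak evidence that aprX mRNA is absent.

I am changing both species and transcript, which makes the gain unproven for me, but the same treatment is the place to start. I will give the biofilms 0.1 mg/mL bovine pancreatic DNase I for 30 minutes at 37°C and rinse. Then I will equilibrate in fresh 40% formamide in 1× SSC for 15 minutes at 22°C, hybridise overnight at 37°C, wash and stain.

PAO1 fibres stay visible at that dose. An undigested dish will let me judge how well mine survive. I also need a digested dish with sense-strand probes, imaged identically, because similar labelling there would stop me calling the signal mRNA.

I will order the enzyme and sense probes now, and digest from the first run.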